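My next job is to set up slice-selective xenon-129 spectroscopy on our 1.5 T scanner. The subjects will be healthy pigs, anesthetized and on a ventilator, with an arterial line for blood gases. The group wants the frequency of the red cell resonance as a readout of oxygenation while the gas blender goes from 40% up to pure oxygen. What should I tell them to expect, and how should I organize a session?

My first instinct is to predict no change, because arterial hemoglobin is essentially full at both settings. My second is to borrow the human curve and predict a small rise. Both fail in pigs, where the red cell shift drops about 2 ppm over this oxygen step. Nobody has established why.

That figure belongs to supine pigs at 3 T. If it carries over to our magnet, where xenon resonates near 17.7 MHz, I am looking for about 35 Hz. I need to check that here, so each session will run as follows.

1. I will finish the oxygen series before anyone injects contrast, and use one lung inflation and slice position throughout. Lobes differ in shift, so moving the slice could mislead me.
2. After 20 minutes at 40%, I will measure arterial oxygen pressure (PaO₂) and acquire.
3. After 20 minutes at 100%, I will do both again.
4. I will go back to 40% and acquire only once a blood gas shows that PaO₂ is at baseline.
5. I will fit Lorentzians to the gas and red cell lines and a Voigt to the membrane line, starting from our own averaged spectrum.
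6. I will tabulate the gas-referenced shifts and the red cell minus membrane separation. A drifting reference moves both peaks together, so it cancels in that difference.

I expect the separation to go from roughly 12 ppm to 10 and back. If it stays put while PaO₂ climbs, I will drop those numbers and look at regional maps. If it narrows and stays narrow after PaO₂ recovers, I will look into elapsed time and changes in the lungs.

If it narrows and recovers, I will add intermediate oxygen settings in random order to test for curvature, and give the group our own pig calibration against PaO₂. For every other comparison, the blender stays at one setting.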